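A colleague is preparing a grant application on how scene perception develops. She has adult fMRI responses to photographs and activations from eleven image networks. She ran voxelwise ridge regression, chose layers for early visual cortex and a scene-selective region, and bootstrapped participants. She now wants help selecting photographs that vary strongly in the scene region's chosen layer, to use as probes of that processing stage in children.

The photograph selection rests on a layer assignment that has been only partly checked. Her bootstrap addresses whether other adults would give the same regression answer. It cannot show whether that layer won because regression suppressed features the region lacks. Those very features could end up driving her choice of photographs.

Before selecting any, she should add representational similarity analysis, which leaves units unweighted. For each layer and region, she should compute one minus the Pearson correlation for all pairs of image patterns, choose the layer by Spearman correlation with the region, and score it on held-out images.

For networks that beat a standard visual baseline, she should scale depth from zero to one and correlate the metrics' assignments across network-region pairs. The benchmark is each metric's own agreement between participant halves. A large shortfall against strong replication signals metric dependence.

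Where both metrics choose one layer, she can build probes around it. Otherwise, the probes should span both candidates, and the proposal should rest on regional ordering, provided both support it.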